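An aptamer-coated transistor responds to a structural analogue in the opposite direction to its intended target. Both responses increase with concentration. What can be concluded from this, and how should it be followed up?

The sensor responds to both compounds, but opposite signs alone don't establish why. They may fold the aptamer differently, moving its charged backbone towards or away from the surface. Alternatively, the analogue may carry a different charge, adsorb directly or alter the solution.

- Titrate both on scrambled and aptamer-free devices. A persisting response points to a nonspecific effect.
- Match pH, salt and solvent, and run timed blanks to exclude drift. Run both at the temperature of use, since temperature alters the unbound fold and may itself reverse the response to a neutral compound.
- Record full transfer curves and washout to check the shift and its reversibility.
- If the response needs the aptamer, confirm binding by calorimetry and compare folding by circular dichroism.

Finally, test mixtures at realistic concentrations, since the analogue could cancel the target's signal. If it does, separate it beforehand or change aptamer.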